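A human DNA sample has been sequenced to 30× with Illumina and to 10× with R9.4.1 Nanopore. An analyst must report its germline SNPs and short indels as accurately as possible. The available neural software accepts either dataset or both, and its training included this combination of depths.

Question 1. Which reads should the analyst supply, and why?

Answer. The Illumina reads should go in alone. They already resolve most sites, whereas sparse Nanopore reads add weak candidates and competing indel alleles in repetitive sequence. Despite its training, the software may make about three times as many errors when given both, and indels are hit hardest.

Question 2. What would have to change for both datasets to be worth using?

Answer. Illumina coverage would have to drop under about 15×, where extra evidence outweighs extra noise. Alternatively, Nanopore coverage would have to approach 30×, with SNPs or segmental duplications as the priority. In that second case, genome-wide indels would still be better taken from Illumina.

Question 3. Results are mixed across laboratories. How can the analyst verify the decision?

Answer. The analyst should reduce a truth sample unused in training to the same depths, then call it from each platform and from both. For each variant type, the test is (1 − joint F1)/(1 − best single-platform F1). Only a value below one supports combining.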